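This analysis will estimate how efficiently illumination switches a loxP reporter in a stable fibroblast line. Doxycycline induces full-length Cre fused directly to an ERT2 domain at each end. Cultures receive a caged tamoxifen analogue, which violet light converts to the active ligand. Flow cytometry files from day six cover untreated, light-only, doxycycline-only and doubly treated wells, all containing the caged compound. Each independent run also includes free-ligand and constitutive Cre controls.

The usual approach is to suppress leak by anchoring both ends of Cre and then compare lit and dark cultures. Its flaw appears when each anchor must be cut away through its own PhoCl. Such constructs can photoconvert without recombining, possibly because two cleavages are needed, and limited evidence favours one PhoCl followed by tandem ERT2 domains. Here, light releases a ligand that brings the intact fusion into the nucleus. No protein cleavage is required, so we will keep the construct and analyse it normally.

1. We will gate live single cells and set one reporter threshold per run using the untreated and constitutive Cre wells.
2. We will confirm that constitutive Cre switches the reporter, and that free ligand does so in induced cells. These controls test the reporter and the fusion, respectively. A run that fails either will be investigated before interpretation.
3. We will calculate the reporter-positive fraction in every well and average technical replicates within each run.
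4. We will compare light-only with untreated wells to detect activity from uninduced expression. Doxycycline-only minus untreated will estimate dark background, including any caused by prematurely uncaged ligand.
5. We will report doubly treated minus doxycycline-only as the fraction switched by illumination. This is the primary outcome.
6. We will calculate the light-to-dark ratio as (doubly treated − untreated)/(doxycycline-only − untreated). If the denominator is close to zero, we will give the separate fractions, since the ratio will be unstable.
7. We will plot each independent run and give the mean primary outcome with a confidence interval, treating runs as the replicates.

If free ligand switches many more cells than illumination does, we will adjust the light exposure and caged compound concentration. If dark background is high, we will check the compound's handling and reduce doxycycline.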